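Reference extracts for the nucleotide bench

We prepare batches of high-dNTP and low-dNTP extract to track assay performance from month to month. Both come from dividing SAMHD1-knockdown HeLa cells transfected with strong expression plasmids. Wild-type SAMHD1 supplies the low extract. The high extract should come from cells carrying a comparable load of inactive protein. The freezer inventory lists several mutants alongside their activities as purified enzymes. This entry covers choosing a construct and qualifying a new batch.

1. Use the catalytic mutant D207N for the high extract. Choosing from purified activity alone is unreliable, because regulatory mutants can still consume dNTPs when overexpressed. Expect the allosteric mutant D137A to give pools between empty vector and wild type.

2. Match expression by immunoblot, so that scarce protein is not mistaken for inactive protein.

3. Pilot empty vector, wild type, D207N and any proposed substitute in independent transfections. Evidence is limited and varies between labs, so the order needs checking in our cells.

4. Calculate R = (empty vector − mutant) / (empty vector − wild type) for each dNTP, with its uncertainty. This gives the share of wild-type depletion retained, which is different from enzyme rate. Accept a high batch only when R is near zero.

5. Follow up a positive R with less plasmid and with knockout cells, because abundance or residual native protein might be supporting activity.

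6. Confirm the ranking by a second dNTP method, so that the assay being monitored does not certify its own references.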